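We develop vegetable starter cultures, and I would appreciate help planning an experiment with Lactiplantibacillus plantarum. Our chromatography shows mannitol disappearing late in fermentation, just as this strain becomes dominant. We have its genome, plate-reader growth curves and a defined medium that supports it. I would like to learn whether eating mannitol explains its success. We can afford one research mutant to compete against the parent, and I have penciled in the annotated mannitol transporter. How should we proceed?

I would delete mtlD, the gene for mannitol-1-phosphate dehydrogenase. Mannitol enters through a phosphotransferase system, and related transporters can share substrates. With the enzymes intact, your transporter mutant might go on eating mannitol and make the trait look unimportant. That risk is extrapolated from limited evidence in E. coli, so the plan includes checks in your own strain.

1. Map the pathway and search the genome for substitutes at each step. You want the first enzyme after uptake that is specific to mannitol and has no likely backup. If MtlD qualifies, delete its gene in frame.

2. Wash mutant and parent cells, then inoculate defined medium with mannitol as the only sugar. Include sugar-free controls to reveal growth on the other ingredients. Watch for about three days, since slow use can take two to appear.

3. Grow replicate cultures of each strain in broth with and without mannitol. Calculate R as the area under the growth curve with mannitol divided by the area without. Allowing for replicate scatter, a mutant R above one suggests continued use, especially with extra acidification. A value near one suggests a clean block, and a lower value means inhibition.

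4. If the mutant is inhibited, try a dilution series of mannitol to find a level that helps the parent and spares the mutant. The blocked cells can still import the sugar and may accumulate its phosphate, which would exaggerate the parent's nutritional advantage.

5. Verify that the mutant grows normally on glucose and that supplying mtlD restores growth on mannitol.

6. Run mixed cultures with and without mannitol, providing another carbon source that both strains can use. Divide the final mutant-to-parent ratio by the starting ratio. This competitive index should be near one without mannitol.

If no useful concentration avoids inhibition, state that the competitive loss includes both mannitol sensitivity and the missing food source.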